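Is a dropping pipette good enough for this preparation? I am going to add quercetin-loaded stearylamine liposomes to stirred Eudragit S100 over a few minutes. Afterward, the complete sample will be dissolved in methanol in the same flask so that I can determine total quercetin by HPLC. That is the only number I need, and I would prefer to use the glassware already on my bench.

A hasty verdict against dripping would confuse particle quality with drug content. Speed matters when you want small, uniform S100-coated cationic liposomes, and then the default is about 250 µL/s into vigorously stirred excess polymer.

Your complete sample goes into methanol, however, so neither particle size nor clumping can alter the amount of quercetin present. Any aggregates contribute their drug along with everything else. Rinse down the flask walls, make sure the particles dissolve and bring the solution to a known volume. Use your dropping pipette as intended.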